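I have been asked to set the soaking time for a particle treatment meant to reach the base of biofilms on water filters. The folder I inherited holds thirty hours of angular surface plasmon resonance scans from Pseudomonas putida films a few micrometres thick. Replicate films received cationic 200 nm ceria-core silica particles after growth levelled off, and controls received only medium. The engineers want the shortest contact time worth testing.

Timing arrival from the angle could make my recommended soak hours too long. Loosening can lower that angle for some eight hours while particles are already arriving. Nor can I count on the weak waveguide feature surviving exposure.

I will instead fit each dip's lowest reflectivity, R, which rises with scattering near the gold. I will plot R(t) − R(injection), minus the control's change, and propose the time when it stays above replicate variation. Support for this readout is thin, and restructuring also lifts R, so I need confocal images at that time.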